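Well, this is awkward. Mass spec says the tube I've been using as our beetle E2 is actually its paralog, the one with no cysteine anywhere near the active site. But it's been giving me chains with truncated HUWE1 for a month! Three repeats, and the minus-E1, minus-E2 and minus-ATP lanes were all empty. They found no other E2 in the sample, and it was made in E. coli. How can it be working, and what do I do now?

It probably isn't working as an E2. Truncated HUWE1, at least when GST-tagged, can make chains with an E2 variant that cannot be charged. Omitting the E2 removes both the protein and its chemistry, so your controls only show that something in that tube is needed, however often you repeat them. The mechanism is unknown, though it might activate HUWE1 by binding or help E1 load it directly.

First, incubate 2.5 µM paralog with 300 nM E1, 20 µM ubiquitin and 5 mM Mg-ATP for ten minutes, without ligase, and run a nonreducing gel beside a proven E2. I'd expect no adduct, though a short-lived one could be missed. A DTT-sensitive adduct suggests a thioester on a distant cysteine, while one that survives DTT but not mild alkali suggests an oxyester. Mutate the candidate residues to confirm. Try a compatible RING ligase too, since it relies on the E2's own chemistry.

Also exclude a trace of active E2 from shared resin or a mixed stock, which can escape mass spec. Sequence the plasmid, make a fresh prep from one colony on new resin, and check its intact mass. Assay across the gel filtration peak, adding minus-HUWE1 and catalytically dead HUWE1 lanes. If the activity disappears, it was probably contamination. If it persists, try independently sourced E1 and HUWE1.

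Save the original tube, relabel the month's data, and prepare the intended E2 alongside its catalytic cysteine-to-alanine mutant. Infer transfer only if the wild type forms a thioester and the smear requires that cysteine.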